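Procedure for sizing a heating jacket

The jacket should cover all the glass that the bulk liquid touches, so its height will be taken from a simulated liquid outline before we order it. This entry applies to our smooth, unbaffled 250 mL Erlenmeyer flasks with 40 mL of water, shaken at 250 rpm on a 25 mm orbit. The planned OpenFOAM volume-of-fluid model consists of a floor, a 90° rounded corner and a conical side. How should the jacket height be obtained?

A 90° corner meets a leaning cone at a kink. In this OpenFOAM case, it adds a false shoulder and depresses the crest and tail, by about 15 mm at worst, which would undersize the jacket.

1. Measure maximum inner radius R, corner radius r and cone angle α from vertical, to locate the join.
2. Carry the arc through 90° + α, joining the cone at height r(1 + sin α) and radius R − r(1 − cos α). This tangent join eliminates the shoulder and most of the error.
3. Order the jacket to cover the resulting crest plus a margin, because a few millimetres of error can remain.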